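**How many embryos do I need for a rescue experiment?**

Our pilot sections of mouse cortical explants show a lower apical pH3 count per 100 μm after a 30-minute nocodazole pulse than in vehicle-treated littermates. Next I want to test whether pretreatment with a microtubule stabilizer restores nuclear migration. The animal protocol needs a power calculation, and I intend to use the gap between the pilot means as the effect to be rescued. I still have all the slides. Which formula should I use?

**Accepted answer**

For 80% power at a two-sided 5% level, n per group ≈ 16 × SD² / Δ². But fix Δ first, because halving it quadruples n.

A nocodazole pulse can spread the cortex into a thinner sheet with 1.2–1.3 times the apical length. That costs about 20% of the density, potentially most of your gap. A stabilizer could then appear to rescue migration simply by preserving shape.

Experience varies between labs, so check your slides for thinning and trace the apical curve between matched landmarks. Take s = treated length / control length, then use:

Δ = control density − (s × treated density)

Use the SD of corrected values, and repeat the calculation across the plausible range of s. Check endfoot area en face as well, since equal spreading in both directions makes the factor s² for equally thick sections. In the rescue, measure s separately for every arm.

If Δ approaches zero or turns negative, there is no established deficit to rescue. Budget for live tracking, which also separates failed arrivals from prolonged mitoses.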